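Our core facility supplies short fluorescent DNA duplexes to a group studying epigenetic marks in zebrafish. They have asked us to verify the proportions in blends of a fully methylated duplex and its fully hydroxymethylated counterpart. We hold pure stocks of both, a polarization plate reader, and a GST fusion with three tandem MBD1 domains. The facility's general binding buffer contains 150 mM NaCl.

1. **Replace the general buffer.** At 150 mM NaCl, this fusion gives a large signal with essentially no methylation preference. Its extra domains probably strengthen nonspecific electrostatic binding, which salt suppresses. Competitor DNA has not been tested as an alternative.

2. **Start with conditions suited to the pair.** For these blends, use 300 mM NaCl, 0.5 µM protein and 10–20 nM probe in 20 mM HEPES, pH 7.4. Separating fully methylated from hemimethylated DNA calls for more of both salt and protein: 400 mM and 1.5 µM, with 0.5 mM each of EDTA and DTT.

3. **Titrate against each pure duplex.** Cover several NaCl concentrations from 150 to at least 400 mM. Take the protein to several micromolar, because salt weakens binding and a short titration can miss the useful range. Always do this check, since the DNA recipes rest on one sequence and other laboratories have had mixed results.

4. **Choose salt by selectivity.** Fit both dissociation constants and calculate r = Kweak/Ktight. Select a condition where r is large and the methylated probe still approaches saturation, because a preference is useful only if enough probe binds.

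5. **Set protein near √(Kweak × Ktight).** Too little binds neither probe, and too much binds both. For simple binding with excess protein, the window is (√r − 1)/(√r + 1) of the full span, or about 52% when r is 10.

6. **Calibrate before reading blends.** Prepare standards containing 0–100% methylated duplex at constant total probe, and read after 10–15 minutes. Confirm linearity, since you will interpolate the unknowns from this line. Measure them in identical buffer.

7. **Repeat the optimization for any new construct.** Single domains already show some preference at 150 mM, so the tandem fusion's salt requirement may not transfer.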